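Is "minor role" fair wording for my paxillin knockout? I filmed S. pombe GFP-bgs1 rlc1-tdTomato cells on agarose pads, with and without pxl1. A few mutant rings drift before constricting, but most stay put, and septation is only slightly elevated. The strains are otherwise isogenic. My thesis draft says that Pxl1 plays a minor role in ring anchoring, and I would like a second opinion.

Drop "minor". GFP-Bgs1 partially suppresses sliding and septation defects in pxl1Δ, and reportedly helps an rng2 mutant too. Isogenic controls don't cancel this, because their rings are already centered. Write, "Pxl1 contributes to ring anchoring, and the effect measured in the GFP-Bgs1 background is probably an underestimate."

Better still, score Calcofluor-stained septa in both genotypes with and without that tag, and report the untagged difference. Expect roughly a third of untagged mutant septa to miss the center by over 10% of cell length. The evidence covers one construct, so check yours.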